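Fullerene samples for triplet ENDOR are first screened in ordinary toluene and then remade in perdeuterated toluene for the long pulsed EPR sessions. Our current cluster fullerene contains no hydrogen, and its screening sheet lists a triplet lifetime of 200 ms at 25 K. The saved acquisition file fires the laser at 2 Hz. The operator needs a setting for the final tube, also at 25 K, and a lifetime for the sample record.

Expect that the final tube may have a longer lifetime, and measure it before starting the session.

1. Convert the screening lifetime to a rate. Here it is just 5 s⁻¹. Molecular and matrix decay rates add, so removing about 1 s⁻¹ by deuterating the solvent matters even for a hydrogen-free cage. A triplet lasting 10 ms would barely respond.

2. Multiply the lifetime by 1.3 to 1.4. This gives a working range of 260 to 280 ms. Evidence for the factor is narrow, and the suggested cause, that C–D vibrations accept energy less readily than C–H vibrations, is unproven here.

3. Calculate f ≤ 1/[τ ln(1/r)], where r is the acceptable surviving fraction. For 280 ms and 1%, the ceiling is about 0.77 Hz, so begin at 0.5 Hz. The saved 2 Hz would carry over about 17% of the triplets, double what the screening value implies.

4. Prepare and freeze the tube exactly as for screening. Otherwise, differences in oxygen or glass quality could be mistaken for an isotope effect.

5. Record the echo against delay after the flash out to at least 1.4 s. Five expected lifetimes are needed to define the tail. This is the most important step, because it replaces the estimate with a measurement.

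6. Fit the initial loss of spin polarization separately from the slow absorptive decay. The latter gives the lifetime, provided spin–lattice relaxation is much faster.

7. Reset f from the fit, then repeat at half that rate. If either the signal per shot or the lifetime changes, slow down and test again, since the sample may not be recovering fully.

8. Log the lifetime with its temperature, solvent and isotopic composition, so that later phosphorescence checks can match them. For identically prepared tubes, also log Δk = 1/τ_H − 1/τ_D, which shows how much decay the solvent change removed.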